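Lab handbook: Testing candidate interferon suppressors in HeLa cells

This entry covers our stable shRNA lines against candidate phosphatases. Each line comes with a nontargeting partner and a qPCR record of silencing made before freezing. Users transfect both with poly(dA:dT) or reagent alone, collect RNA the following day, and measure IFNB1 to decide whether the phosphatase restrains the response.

It is customary to trust the pre-freeze record, but stimulation may reverse silencing overnight. How often is unknown, so check each line.

1. Assay the phosphatase transcript in every harvested sample, because unchanged controls do not exclude recovery in knockdown cells.
2. Compute R = 2^−(ΔCq_knockdown − ΔCq_control) per treatment, with ΔCq as target minus reference. This gives the proportion still expressed.
3. Withhold a negative verdict if stimulated R nears 1, because the lines have converged.
4. Retest such candidates by knockout or acute inhibition, since neither requires a working hairpin.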